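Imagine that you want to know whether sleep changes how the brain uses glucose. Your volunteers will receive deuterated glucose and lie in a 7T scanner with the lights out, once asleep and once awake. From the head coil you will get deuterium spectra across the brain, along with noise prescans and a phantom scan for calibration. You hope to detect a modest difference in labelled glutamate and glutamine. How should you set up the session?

Cut the magnet room lighting at its main breaker, once facilities have agreed and confirmed that oxygen monitoring, ventilation, the intercom and emergency lights will still work.

Why bother, when the room is dark already? Lighting can put noise into your receive channels at the deuterium frequency, and switching off the breaker reduces it. The switch by the door probably does only part of that job, and your peaks are small to begin with. Perhaps the lamp drivers stay energised, but that explanation is unproven, and the evidence comes from just one room and coil.

So tell your volunteer what to expect, shut the RF door, throw the breaker and make sure you can still monitor them. Leave it off from the first noise prescan to the last spectrum, and restore it before you fetch them. Treat the phantom likewise as a precaution, since calibration assumes similar noise covariance in both.

Unless repeated noise recordings in your own room show the switch to be equally quiet, with no interference, use the breaker on both visits.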